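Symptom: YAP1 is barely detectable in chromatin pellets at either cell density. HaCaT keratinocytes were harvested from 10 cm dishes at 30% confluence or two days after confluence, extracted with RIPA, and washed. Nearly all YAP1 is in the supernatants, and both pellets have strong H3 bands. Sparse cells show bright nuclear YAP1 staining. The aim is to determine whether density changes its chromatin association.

Reporting that YAP1 is unbound at both densities could mistake an extraction artifact for biology. RIPA can remove indirectly bound YAP1 and erase a real difference. Tightly bound H3 gives no warning of this.

The essential fix is to crosslink intact cells with cleavable DSP. Use these amounts per dish, withholding reducing agents until step 7.

1. Rinse off the medium, whose amines consume DSP. Add 6 mL PBS with 1 mM DSP, freshly diluted from DMSO, for 30 minutes at room temperature.
2. Add 180 µL of 1 M Tris pH 8.0, wait 15 minutes, and rinse three times with PBS.
3. Lyse in 400 µL of 50 mM Tris pH 8.0, 150 mM NaCl, 1% Tween-20, 0.5% deoxycholate, 0.1% SDS and 6 M guanidine hydrochloride containing RNase and protease inhibitors.
4. Centrifuge for 10 minutes at 15,000 × g and 4°C.
5. Rinse five times with 400 µL PBS, because residual guanidine precipitates SDS. Resuspend in PBS and collect at 10,000 × g for 2 minutes.
6. For better evidence of binding than insolubility, briefly sonicate in 100 µL guanidine-free lysis buffer. Digest with micrococcal nuclease and 2 mM CaCl₂ at 37°C for 30 minutes, titrating the enzyme by DNA release on a gel. Spin at 20,000 × g for 30 minutes and keep both fractions.
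7. Sonicate briefly in LDS buffer with DTT, heat at 70°C for 10 minutes, and blot equal cell equivalents.

Expect digestion to release roughly half the YAP1, with more from sparse cells. The remainder is unexplained. Histones stay pelleted, so check H3 in the matching pellets.

This fix rests mainly on qualitative blots, and not every lab sees major washout. Measure yours with a dish lacking DSP, confirm that actin is depleted, and compare with immunofluorescence. For localization alone, ordinary fractionation remains suitable when it agrees with imaging.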